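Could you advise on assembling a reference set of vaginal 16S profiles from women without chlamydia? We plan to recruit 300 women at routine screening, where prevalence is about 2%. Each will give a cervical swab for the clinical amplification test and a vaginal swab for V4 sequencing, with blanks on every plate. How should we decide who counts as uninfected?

Your two measurements come from different specimens, so they can disagree, and even a very sensitive test misses what its swab fails to collect. Whether that matters depends on how many infections there are to miss. Where two-thirds of women are infected, roughly one negative in eleven can be false, and chlamydial reads in negatives call for confirmation and relabelling.

Your prevalence is 2%, however. You expect six infections, and a test with 95% clinical sensitivity would miss 0.3 of them on average. That is about one per thousand negatives, so most likely nobody in your set. If stray chlamydial reads turn up in several libraries, contamination is the leading explanation.

Use the clinical result to define the set. Exclude the women who test positive, clean the remaining libraries against your blanks as you normally would, and build the reference from those.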